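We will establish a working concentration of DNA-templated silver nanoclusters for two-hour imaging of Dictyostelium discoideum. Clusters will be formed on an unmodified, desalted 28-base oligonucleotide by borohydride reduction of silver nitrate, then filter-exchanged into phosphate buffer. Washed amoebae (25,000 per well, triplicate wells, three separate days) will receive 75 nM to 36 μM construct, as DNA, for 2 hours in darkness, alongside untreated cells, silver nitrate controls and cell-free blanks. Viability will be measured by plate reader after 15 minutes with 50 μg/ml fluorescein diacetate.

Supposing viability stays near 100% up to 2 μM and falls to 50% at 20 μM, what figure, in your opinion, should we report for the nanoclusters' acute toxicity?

The design suits its purpose. Exposure matches the intended imaging time, the concentration series brackets the halfway point, and three separate days provide independent replicates. Fluorescein diacetate reports esterase activity and membrane integrity, which makes it a reasonable measure of acute injury, and the cell-free blanks account for fluorescence from the clusters and for spontaneous hydrolysis of the dye.

The question that most needs weighing is whether the toxicity belongs to the construct or to something left over from making it. A desalted oligonucleotide contains truncated strands and traces of synthesis chemicals, and the reduction leaves borate and possibly unbound silver. To distort the result, these would have to reach the cells in harmful amounts. Borohydride decomposes in water, and filter exchange removes most small solutes, including free silver ions. Truncated strands may remain, but they are a minority of a material that totals roughly 0.17 mg/ml at 20 μM, and short, unmodified DNA at that level is unlikely to kill amoebae in two hours. Any silver released from the clusters during exposure is part of their toxicity, since cells being imaged would meet it too. The silver nitrate controls put that in context when compared per mole of silver. None of this gives a reason to discount the curve.

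Fit each day's data separately, normalised to untreated cells, and give the mean midpoint with its spread. State the concentration as DNA, because each strand carries several silver atoms and not every strand holds a fluorescent cluster. For imaging, work at or below 2 μM, where viability was essentially unchanged.

The figure to report is a two-hour EC50 of about 20 μM construct, expressed as DNA, for loss of viability measured by fluorescein diacetate after exposure in darkness.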